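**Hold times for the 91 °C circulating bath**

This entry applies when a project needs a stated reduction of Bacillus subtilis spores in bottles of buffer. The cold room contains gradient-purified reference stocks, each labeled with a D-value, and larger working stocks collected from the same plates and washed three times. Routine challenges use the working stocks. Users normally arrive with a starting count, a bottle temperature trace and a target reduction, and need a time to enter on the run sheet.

1. **Measure the working stock itself.** Lightly washed spores, especially from plates, die more slowly in wet heat, so the reference label can understate the hold. Agreement in core water, calcium dipicolinate or germination does not excuse this step.

2. **Log its washes, sonication, preheating and microscopic appearance.** The result belongs to that preparation, although purity records alone cannot predict it.

3. **Count survivors over time in your buffer at 91 °C, using at least two harvests.** Batches vary. Evidence on the size of the purity effect is sparse, so check it by including reference fractions matched for count, refrigeration and preheating.

4. **Read the target time from a plot of log10(survivors/starting count).** Curves can bend. Multiplying the required logs by D = −1/slope is valid only for a line that stays straight.

5. **Add heating lag and a batch allowance to the longest time.** The slowest bottle needs the full exposure.

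6. **Test the coldest bottle with enough working stock to show the reduction.** Retest after any cleanup change, since resistance may shift.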